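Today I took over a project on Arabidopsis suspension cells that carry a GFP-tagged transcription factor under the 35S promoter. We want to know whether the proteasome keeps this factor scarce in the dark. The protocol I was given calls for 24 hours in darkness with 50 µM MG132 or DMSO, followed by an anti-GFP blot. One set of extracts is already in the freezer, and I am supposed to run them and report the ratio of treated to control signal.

That ratio will reflect production as well as destruction. I would like to assume that 35S holds production constant, but a foreign constitutive promoter does not protect mRNA from MG132. A day at high dose can lower a transcript and reduce its protein severalfold, including any secreted portion. The evidence is sparse and comes from animal cells, so I need to check ours directly.

I will grow new cultures and split each harvest between protein and RNA. After DNase treatment, I will run RT-qPCR with controls omitting reverse transcriptase, verify the reference genes at equal RNA input, and compute 2^(−ΔΔCt). Cells expressing plain GFP from the same vector will reveal any wider effect.

I will also try lower doses for 2–8 hours and adopt the mildest that accumulates polyubiquitin with transcript and viability preserved. I will blot the pellet and medium alongside the extract.

If band and message decline together, I will report the blot as inconclusive and run a short cycloheximide chase, looking for slower decay with both MG132 and epoxomicin.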